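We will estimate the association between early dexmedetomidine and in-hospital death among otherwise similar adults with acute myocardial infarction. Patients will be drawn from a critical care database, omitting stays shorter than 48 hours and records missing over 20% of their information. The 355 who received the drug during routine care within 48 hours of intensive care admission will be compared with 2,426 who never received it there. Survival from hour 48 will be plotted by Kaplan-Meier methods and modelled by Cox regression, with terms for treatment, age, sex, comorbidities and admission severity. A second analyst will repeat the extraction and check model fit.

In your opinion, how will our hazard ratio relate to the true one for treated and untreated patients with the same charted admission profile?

Consider a patient who arrives with an infarction, is scored for severity and starts dexmedetomidine at hour 30. She had to survive those hours to be treated, which could give her group an artificial advantage. However, her comparator must also reach hour 48, and both clocks start there, so neither is credited with that guaranteed survival.

Her clinicians chose the drug partly because of her age, comorbidities and severity. Those differences could substantially distort the Kaplan-Meier curves, but they are the terms your Cox model adjusts for, and serious misspecification should show in the fit checks. Her agitation or readiness for extubation at hour 30 may also have mattered. That limits a causal claim, but it is part of the association you have defined among patients with the same admission chart.

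Had she instead started on day four, she would belong to neither group, so your comparator is selected slightly on future events. As a rough illustration, if late starters would have supplied 5% of untreated follow-up at half or double the usual death rate, omitting them shifts the ratio by only about 3 to 5%. They would need to be both numerous and unusual to matter much, and you can check by restoring them as untreated at hour 48.

I would expect your adjusted hazard ratio to be close to the true conditional association, within sampling error. Report it as applying to patients with adequately complete records who remain in intensive care at 48 hours, without interpreting it as the effect of giving the drug.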